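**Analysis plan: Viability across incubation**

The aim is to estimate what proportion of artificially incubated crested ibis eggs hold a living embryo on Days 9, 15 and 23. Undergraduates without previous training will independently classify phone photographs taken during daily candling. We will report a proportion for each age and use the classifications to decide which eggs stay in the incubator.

A quick tally of eggs with visible vessels would undercount life on Days 9 and 23, because ibis vessels show at about Days 13–20 and then recede. It would also omit a strong indicator, the sharpness of the air-cell margin.

**Primary score.** Using reference images, students will grade that margin in the blunt-end view. A sharp margin will count toward life. A blurred one will count toward death or infertility on Days 15 and 23. On Day 9 it will be entered as undetermined, since sharpening takes place over Days 7–12.

**Supporting scores.** Students will also record vessels, interpreted by age, and the sharp-end shadow. An evenly dark, well-outlined shadow will support life.

**Reporting.** Each proportion will appear with the number of undetermined eggs. Novices agree poorly and misjudge about one case in five or six, so individual calls will be retained.

**Removal.** Any egg scored as lost will be candled again for arrested growth, shifting shadows and fluid passing into the air cell when tilted. It will be removed only when that examination supports the score.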